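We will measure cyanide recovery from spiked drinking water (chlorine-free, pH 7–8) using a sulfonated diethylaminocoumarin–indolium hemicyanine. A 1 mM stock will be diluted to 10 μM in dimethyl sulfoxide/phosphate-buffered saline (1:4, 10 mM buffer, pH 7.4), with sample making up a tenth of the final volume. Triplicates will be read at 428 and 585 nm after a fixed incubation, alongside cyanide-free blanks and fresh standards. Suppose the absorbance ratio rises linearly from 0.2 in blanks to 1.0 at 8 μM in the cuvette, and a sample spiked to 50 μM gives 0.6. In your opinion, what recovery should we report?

The calibration slope is (1.0 − 0.2)/8, or 0.10 per μM. A ratio of 0.6 therefore corresponds to 4 μM in the cuvette and, after correcting for the tenfold dilution, 40 μM in the water. Complete recovery would have given 5 μM in the cuvette and a ratio of 0.7.

One concern is that the dye could run out, since it binds cyanide one to one and is present at only 10 μM. However, the sample supplies at most 5 μM, and the standards remain linear to 8 μM. A ratio can curve as its denominator shrinks, but the observed linearity covers this reading, so interpolation is justified.

A second concern is reaction rate. With a pKa near 9.2, only roughly 2% of the cyanide is present as the reactive anion at pH 7.4, and addition may be incomplete when the cuvettes are read. Proton exchange replenishes the anion rapidly, and a fixed incubation treats standards and samples alike provided their pH matches. A rate deficit of 20% would require a drop of at least about 0.1 pH unit. Drinking water contributes roughly 0.1–0.5 mM bicarbonate after dilution, already near the assay pH, against roughly 7–10 mM phosphate, so such a shift is unlikely.

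Finally, the cyanide is mostly volatile HCN. Escape from small open volumes can matter during prolonged standing, but a capped vessel with equal liquid and headspace volumes loses only roughly 0.5% to the gas. Ordinary prompt, capped handling makes this minor, and any loss from the spiked water would properly count against recovery anyway.

The recovery to report is 80%, or 40 μM found out of 50 μM added, with the spread of the triplicates. This assumes that the unspiked water contains no detectable cyanide.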